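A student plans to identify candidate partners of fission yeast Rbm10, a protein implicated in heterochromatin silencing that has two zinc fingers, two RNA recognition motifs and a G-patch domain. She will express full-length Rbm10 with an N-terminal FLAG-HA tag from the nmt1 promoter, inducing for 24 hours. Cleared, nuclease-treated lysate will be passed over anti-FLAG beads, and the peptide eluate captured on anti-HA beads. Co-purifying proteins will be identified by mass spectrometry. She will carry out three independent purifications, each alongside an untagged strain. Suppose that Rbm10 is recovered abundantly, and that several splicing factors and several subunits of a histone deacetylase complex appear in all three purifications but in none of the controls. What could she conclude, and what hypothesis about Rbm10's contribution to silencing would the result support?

The notable detail is that Rbm10's domains are those of an RNA-processing protein. RNA recognition motifs and a G-patch make splicing factors the expected partners, whereas a histone deacetylase complex offers a direct connection to silencing.

Before relying on either association, we might ask whether the N-terminal tag has distorted the protein. FLAG-HA adds only a few kilodaltons at one end of a full-length protein whose domains fold largely independently. It could mask a contact at the extreme N-terminus, but that would usually remove a partner from the list, and her conclusions rest on the partners she found. Serious misfolding would tend to give poor soluble recovery and a preparation dominated by chaperones. Instead, she recovers abundant protein with the very class of partners its domains predict, together with several subunits of one defined complex. The tag is therefore an unlikely explanation for the result.

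The rest of the design supports specific association. Two successive affinity steps reduce background, absence from the untagged controls argues against binding to the beads, and three independent purifications establish reproducibility. Nuclease treatment makes it less likely that the proteins are merely tethered by long stretches of nucleic acid.

She can conclude that, under these expression conditions, Rbm10 associates with splicing factors and a histone deacetylase complex, directly or through other proteins. These are strong candidate partners, although they need not all belong to a single assembly.

The result supports the hypothesis that Rbm10 links RNA processing to chromatin modification. It could recognise nascent heterochromatic transcripts together with splicing factors and help recruit or stimulate the deacetylase, which would remove histone acetyl groups and favour silencing. This predicts that deleting rbm10 will increase histone acetylation at heterochromatin and, if recruitment is the mechanism, reduce the deacetylase's occupancy there.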